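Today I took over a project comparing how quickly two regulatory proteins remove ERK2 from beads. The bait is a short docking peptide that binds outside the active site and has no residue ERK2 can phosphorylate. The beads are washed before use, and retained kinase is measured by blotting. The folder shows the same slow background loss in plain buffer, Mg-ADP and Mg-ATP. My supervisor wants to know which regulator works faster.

The main thing is to run both regulators directly on the washed beads, beside a buffer control, and sample early enough to catch the initial slopes. I'll use matched concentrations at one temperature, separate the beads promptly, and normalize each kinase-to-bait ratio to time zero.

I did consider whether washing had removed something that matters. That is a concern with aPKC–Par6 stalled on Lgl, where the regulators appear to speed the departure of ADP left from a phosphorylation. The isolated complex behaves as mostly empty, so ATP releases it without their help, and one has to reload Mg-ADP to see the regulation properly.

My bait cannot be phosphorylated, however, and holds ERK2 away from the active site. Background loss is also indifferent to nucleotide. There is no stalled product state to rebuild and no fast ATP-driven release to hide a difference, so an ADP preincubation would gain me nothing. I'll go ahead with the ordinary time courses, repeat them on independent preparations, and report each initial rate relative to buffer.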